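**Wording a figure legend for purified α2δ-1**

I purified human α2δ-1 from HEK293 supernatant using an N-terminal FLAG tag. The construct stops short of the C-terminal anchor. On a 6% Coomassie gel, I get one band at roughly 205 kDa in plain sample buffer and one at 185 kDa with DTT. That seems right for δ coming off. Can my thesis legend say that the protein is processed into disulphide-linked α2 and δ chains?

**Best answer**

Not from that gel. Soluble, truncated α2δ-1 from HEK293 cells can run about 20 kDa lower after reduction even when most of it is one chain. Reduction usually slows a single chain, and this exception is unexplained, but it means that neither the direction nor the size of your shift establishes cleavage. You need to know whether the 185 kDa species still has its C-terminus and its full mass.

1. Work out what cleaved protein would lose. Truncated δ is about 11 kDa plus glycans, depending on your construct's endpoint.
2. Blot reduced and unreduced samples with a δ-specific antibody, or use a C-terminally tagged version. C-terminal signal in the reduced main band indicates uncleaved protein. Your FLAG tag cannot help, because it stays with the large band either way.
3. Use a gradient gel and stop it early enough to retain small products. Free, tagged δ runs near 25 kDa and would be missed at the front of a 6% gel. A faint band there beside a strong large band suggests only minor cleavage.
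4. Measure the intact mass of this actual preparation. Incubate one aliquot with 10 mM DTT overnight at 4 °C and another without it, desalt both, and run linear-mode MALDI-TOF in sinapinic acid. Uncleaved protein gives nearly identical masses. Compare the aliquots with each other, since glycans spoil comparison with the sequence mass.
5. Check that the blot and spectra agree. If they conflict, repeat the reduction under denaturing conditions, because surviving disulphides can hide cleavage. Neither test gives a precise percentage.

For now, you could write: "The protein migrated at approximately 205 kDa unreduced and 185 kDa reduced. These apparent sizes do not establish processing. Pending direct testing, it is probably mostly uncleaved, possibly with a small cleaved fraction."

Do not extend that expectation to native, membrane-anchored α2δ-1, which is normally processed.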